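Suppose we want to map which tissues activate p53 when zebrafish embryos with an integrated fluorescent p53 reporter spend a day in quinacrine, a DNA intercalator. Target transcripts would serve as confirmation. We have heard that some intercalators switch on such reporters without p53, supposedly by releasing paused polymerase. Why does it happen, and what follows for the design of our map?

Start with cultured human cells. Nucleosome-destabilizing intercalators activate an integrated reporter without p53, in step with histone eviction, and CBL0137 induces native targets largely without it. Release of paused polymerase would fit, but so would transgene desilencing combined with another stress factor acting on the native genes. Applying this to quinacrine in fish is an extrapolation, and findings already diverge between labs, so test the embryos themselves.

In each tissue, signal comprises background, basal expression, induction needing p53 and induction not needing it. Subtracting similarly treated nontransgenic embryos removes background, including quinacrine's fluorescence. Subtracting the corrected vehicle value removes basal expression. Both induction terms remain, as they do for transcripts, so separating them requires removing p53.

Therefore expose matched wild-type and tp53-deficient reporter embryos for 24 hours to vehicle, closely spaced quinacrine doses and etoposide, checking that etoposide induces only in wild types. Measure fluorescence and transcripts, giving absolute and fold increases since baselines can differ greatly. Map a tissue as p53-dependent where its response disappears in deficient embryos, and mark an independent component wherever it remains.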